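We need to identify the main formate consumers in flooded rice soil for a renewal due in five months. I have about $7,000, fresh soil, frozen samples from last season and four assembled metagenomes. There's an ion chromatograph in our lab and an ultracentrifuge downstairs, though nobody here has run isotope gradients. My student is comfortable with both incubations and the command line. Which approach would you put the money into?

I'd put it into DNA stable isotope probing with 13C-formate, which links uptake to organisms you can match to your metagenomes. Its weakness is that many organisms oxidise formate without assimilating much, so save RNA from the same bottles.

1. In weeks 1 to 3, pilot anoxic slurries of fresh soil, preincubated to resemble flooded field conditions. Follow 0.5 to 1 mM formate by ion chromatography to set the feeding rate. Meanwhile, bin the metagenomes and annotate formate dehydrogenases. Confirm that a suitable rotor is available, ideally vertical or near-vertical, and practise with labelled and unlabelled culture DNA, with the centrifuge manager's help.

2. In weeks 4 to 6, run triplicate 13C-formate, unlabelled formate and unamended bottles. Feed small pulses towards roughly 50 to 100 µmol of carbon per gram, watching pH. Harvest early and late, and freeze RNA samples hours after the first pulse. Include unlabelled formate plus 13C-bicarbonate to assess labelling through CO2, and measure methane if you can.

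3. In weeks 7 to 10, spin 2 to 5 µg DNA in CsCl at about 1.725 g/ml and 177,000 g for 40 hours at 20 °C. Collect 12 to 15 fractions, measure their densities and locate the DNA by 16S qPCR. Precipitate with a carrier, as the pellets are easily lost.

4. By week 15, sequence bacterial and archaeal amplicons across labelled and control gradients, plus two or three heavy-fraction metagenomes. Compare matching densities, because high-GC DNA is naturally heavy. That leaves about six weeks for analysis and writing.

Allow roughly $2,000 for isotopes and supplies, $3,500 for sequencing and $1,500 in reserve.

If practice gradients haven't separated by week 6, move the sequencing money to triplicate metatranscriptomes with and without formate. That evidence is less direct, but it is the better first choice if your renewal centres on respiration. Use last season's samples to show that your candidates are also abundant in the field.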